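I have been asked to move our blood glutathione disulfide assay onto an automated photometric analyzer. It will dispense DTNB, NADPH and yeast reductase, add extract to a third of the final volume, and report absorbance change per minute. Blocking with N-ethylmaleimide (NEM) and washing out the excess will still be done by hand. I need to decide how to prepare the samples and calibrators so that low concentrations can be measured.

Cycling data are enzyme rates, so anything that slows the reaction looks like less disulfide, whichever instrument reads it. That makes my wash solvent important. With neutralized standards at this loading, dichloromethane sacrifices about half the rate, and chloroform and ethyl acetate sacrifice more. Octanol keeps almost everything. Dissolved solvent probably inhibits the enzyme, though that is unproven and my choice doesn't depend on it. I'll precipitate with trichloroacetic acid, wash three times with five volumes of octanol, and neutralize the lower layer. Every calibrator will go through the same preparation before loading.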